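Whatever a probe cannot touch, it reports as missing. Fix a fly larva before adding antibody, and the protein Basigin can be invisible in its skin, though nerves stain brightly. Add antibody before fixing, and it appears. Fixation may conceal the site, but the cause is unknown.

With HIV envelope protein, we know the culprit. A sugar chain can block one antibody's approach, so an abundant protein looks sparse until you use antibodies against other regions. Both times, the target was there all along.

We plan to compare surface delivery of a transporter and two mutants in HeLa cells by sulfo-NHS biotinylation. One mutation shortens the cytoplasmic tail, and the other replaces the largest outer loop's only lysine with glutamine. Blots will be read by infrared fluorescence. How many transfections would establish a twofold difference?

Notice that our groups differ in the very site being detected. That creates a bias which repetition cannot average away. The lysine is our antibody site, although here it is removed outright. If the remaining amines are hidden, that mutant will look reproducibly undelivered.

Lysine labeling already overlooks surface mouse TMC1 while detecting human TMC1, probably because of one unavailable lysine. So inspect each construct's predicted structure, and if this mutation removes an exposed lysine, budget for confocal imaging instead. Measure Manders overlap with EGFP-CAAX, and set replication from the spread of surface-targeted and ER-retained controls. Fine ranking is unvalidated, so confirm any twofold difference by plasma membrane fractionation.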